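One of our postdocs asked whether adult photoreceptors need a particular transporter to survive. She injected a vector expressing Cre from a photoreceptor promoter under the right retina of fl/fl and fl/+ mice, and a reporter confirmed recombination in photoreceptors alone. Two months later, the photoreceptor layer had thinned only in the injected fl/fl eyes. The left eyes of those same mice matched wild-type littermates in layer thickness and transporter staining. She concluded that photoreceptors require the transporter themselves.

The usual first move is to compare injected homozygous eyes with injected heterozygous eyes, and here that is the right analysis. Both received the same surgery, vector and Cre, so those influences are controlled.

That comparison goes wrong when the loxP insertions cripple the gene on their own. Homozygotes then lack protein in every tissue, and a defect arising anywhere can be mistaken for the result of targeted deletion. This can happen even with intronic sites, no cassette and reassuring qPCR, and excluding it takes protein and phenotype data from homozygous tissue that has never seen Cre.

Her left eyes provide exactly those data. They carry two floxed copies, share the age, background and circulation of the treated eyes, and retain normal transporter and photoreceptors. An inherited failure of the allele would have affected both sides.

She should go ahead, measuring thickness at matched positions within the transduced area, treating each mouse as one replicate, and reporting the difference between genotypes. Her conclusion that photoreceptors need the transporter is supported without further breeding.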